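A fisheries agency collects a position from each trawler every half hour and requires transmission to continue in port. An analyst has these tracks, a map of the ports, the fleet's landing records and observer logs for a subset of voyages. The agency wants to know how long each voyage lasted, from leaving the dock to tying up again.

Question 1. Why is it insufficient to split tracks at port polygons and flag any gaps?

Answer. Units go silent despite the requirement, and on the order of a tenth of voyages may lack a port record at one end. An entirely silent call joins two voyages, which can more than double the apparent duration. A flag corrects neither voyage.

Question 2. A vessel disappears inbound 9 nautical miles from port and reappears outbound 18 miles away, 14 hours later. It transits at 9 knots. Did it call?

Answer. It probably did. Spare time is the gap minus travel time, or 14 − (9 + 18)/9 = 11 hours. Compare this with a threshold tuned on known voyages for that port, and look for a landing matching the vessel, dates and fishing area.

Question 3. Where do the boundaries belong?

Answer. Arrival is one hour after the disappearance, and departure is two hours before the reappearance. Splitting midway would add 11 dock hours to sea time. Check against observer logs, allowing about two reporting intervals.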